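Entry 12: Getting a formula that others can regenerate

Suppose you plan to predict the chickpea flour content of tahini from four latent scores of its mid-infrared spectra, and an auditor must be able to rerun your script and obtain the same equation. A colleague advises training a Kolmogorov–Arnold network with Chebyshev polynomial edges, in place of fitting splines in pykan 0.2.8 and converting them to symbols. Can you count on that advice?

Yes. On tahini spectra, the same initialisation returns the same equation, and that equation matches its network with fidelity above 0.999, even on new lots.

Polynomial edges are already formulas, so you skip conversion, which is the unreliable step. With splines, identical runs at one seed can produce an excellent equation or a useless one while the network's R² stays the same.

What to do:

1. Scale the four scores to [−1, 1] using the calibration ranges, and clip anything outside.
2. Set the seed before the weights are initialised.
3. Choose the basis by cross-validation, with Chebyshev polynomials among the elementary candidates.
4. Train the network and write out its equation, including the scaling and clipping.
5. On validation samples, calculate fidelity as 1 − Σ(e − n)²/Σ(n − mean(n))², where e is the equation's prediction and n is the network's. This measures only their agreement, so also calculate R² against the known flour contents.

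Take your colleague's advice, and give the auditor the script, data, seed and saved equation.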